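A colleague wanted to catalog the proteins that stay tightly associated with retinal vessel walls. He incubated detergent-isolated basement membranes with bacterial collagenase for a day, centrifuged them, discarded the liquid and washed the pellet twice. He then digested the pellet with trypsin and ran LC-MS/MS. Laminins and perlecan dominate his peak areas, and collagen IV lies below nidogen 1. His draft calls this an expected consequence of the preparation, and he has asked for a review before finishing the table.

Most people would first attribute the small collagen IV signal to the collagenase treatment and carry on with ordinary quantification. Here that is the right call.

Such reasoning misleads when collagenase and trypsin act in one tube and the whole digest is analyzed. The search still misses the helical fragments, but the resistant NC1 domains remain available to trypsin, which is probably why collagen IV stays a leading component in those retinal preparations. A weak signal there would need investigating.

This colleague discarded the liquid and washed the pellet before adding trypsin. Whatever collagenase had released, including soluble NC1 domains, left the sample at that point. There is no reason to demand prominent collagen IV in the residue or to repeat the experiment because it is low.

He can finish in the usual way.

1. He should keep the trypsin-specific search and quantify proteins by peptide peak area.
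2. He should confirm that replicate injections agree within the laboratory's normal variation.
3. He should remove cellular contaminants from the total, since their contribution varies between preparations.
4. He should compute each share as 100 × protein area / total matrix protein area.
5. He should list individual chains alongside family totals, leaving collagen IV where it falls.
6. He should label the table as the washed residue after collagenase treatment and state in the methods that the supernatant was discarded.

The explanation in his draft can stand. The table describes relative signal among retained proteins, which suits his question, and he should avoid presenting it as the composition of intact vessel walls. With that label in place, the analysis is ready.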